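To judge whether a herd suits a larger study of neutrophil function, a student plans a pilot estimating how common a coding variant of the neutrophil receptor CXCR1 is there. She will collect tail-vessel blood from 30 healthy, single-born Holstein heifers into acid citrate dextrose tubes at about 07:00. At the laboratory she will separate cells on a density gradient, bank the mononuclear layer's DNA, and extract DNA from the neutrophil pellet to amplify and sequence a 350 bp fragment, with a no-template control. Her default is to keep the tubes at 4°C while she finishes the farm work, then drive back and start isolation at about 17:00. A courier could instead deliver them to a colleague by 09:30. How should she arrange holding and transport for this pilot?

The choice is between about two and a half hours and ten hours before isolation, so what matters is whether the extra wait could change a genotype call.

Neutrophils do change over a day in a tube. Chilling and rewarming can activate them, alter surface receptors and shift their density. That would matter for a functional assay, but her readout is the inherited CXCR1 sequence, which none of those changes affects.

Poorer separation could leave some neutrophils in the mononuclear layer and some lymphocytes in the pellet. Both carry the same CXCR1 alleles, however, so mixing harms neither the sequencing nor the banked DNA. The notable exception in cattle is blood chimerism from a shared placental circulation, and using single-born heifers largely removes that concern. Any residual case from a lost twin would be there whichever delivery she chose.

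Could she run short of DNA? A millilitre of bovine blood holds roughly one to four million neutrophils, each with about 6 pg, giving something like 6 to 24 µg. A PCR needs around 20 ng. Even if she lost 90% of the cells, each millilitre would supply dozens of reactions.

Fragmentation is similarly unthreatening. Cold slows both cell death and nucleases, and DNA in citrated blood remains amplifiable for days, whereas she needs only 350 intact bases after ten hours. Citrate and haem are removed during washing and extraction on either schedule, and her no-template control covers reagent contamination. There is therefore no reason to expect the delay to lose samples or favour one allele.

The real limit on precision is the 60 chromosomes sampled, which give a 95% interval of roughly 13 percentage points either way for a common allele. That is reasonable for a pilot, and faster delivery would not narrow it.

She should keep to her default, holding the tubes at 4°C, driving them back cool and starting isolation at about 17:00. The courier is unnecessary.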